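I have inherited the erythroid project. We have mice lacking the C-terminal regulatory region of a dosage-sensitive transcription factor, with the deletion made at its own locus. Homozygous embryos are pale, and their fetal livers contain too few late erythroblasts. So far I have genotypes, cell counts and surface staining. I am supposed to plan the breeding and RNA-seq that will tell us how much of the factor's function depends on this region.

I need to import a null allele now, so that I can study the deletion over a null. If this region helps repress its own gene, homozygotes could carry two or three times the normal protein. That much weakened factor could do a good part of the job, so even these pale embryos may understate the defect.

I will cross Δ/+ with +/−, expecting a quarter each of Δ/−, +/−, Δ/+ and +/+, and intercross Δ/+ alongside for Δ/Δ. I also need a complete-loss reference, which must be conditional if nulls die too early.

Before making libraries, I will stain stage-matched cells intracellularly with an antibody against a region we kept. Geometric mean fluorescence gives me R = (mutant − null)/(wild type − null). If the factor's mRNA rises along with its protein, I will suspect feedback.

Whichever of Δ/− and Δ/Δ has R closest to one becomes my main comparison against +/+, for both flow and RNA-seq. If homozygotes are at twofold or above, that will probably be Δ/−. If they are only slightly high, one copy may undershoot, so I will also compare Δ/− with +/−. If protein is unchanged, homozygotes will do.

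I will phenotype both mutants. Less protein and worse maturation in Δ/−, with +/− nearly normal, would support compensation, although some readouts may not move. If Δ/− still has excess protein, I may still be underestimating the defect.

Before quoting any fraction of the null effect, I must check whether nulls arrest earlier, which would inflate my denominator. I will sort the badly affected cells using markers the factor does not control and compare their global expression profiles. Genes changed only in nulls get a separate table, since they could reflect either stage or retained function.

The evidence for all this comes from a single factor, with lost autorepression only inferred, so my own staining has to decide.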